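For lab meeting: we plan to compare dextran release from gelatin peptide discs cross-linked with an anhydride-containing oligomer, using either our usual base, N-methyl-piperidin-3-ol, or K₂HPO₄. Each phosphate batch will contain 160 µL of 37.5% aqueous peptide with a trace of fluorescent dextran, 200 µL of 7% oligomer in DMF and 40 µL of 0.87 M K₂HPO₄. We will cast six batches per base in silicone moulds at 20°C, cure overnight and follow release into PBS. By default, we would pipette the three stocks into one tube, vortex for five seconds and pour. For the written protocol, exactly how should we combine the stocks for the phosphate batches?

We will be measuring fluorescent dextran arriving in PBS. Faster release could reflect a real effect of the base on cross-linking, but we would see the same thing if poor mixing left weakly cross-linked regions, or if salt particles dissolved out and left pores.

Our 400 µL batch contains about 35 µmol of phosphate, giving 87 mM in roughly half DMF. That salt will wash into the PBS and is unlikely to disturb fluorescence in a well-buffered bath. Its behaviour during mixing matters more. Our usual amine is compatible with DMF, whereas K₂HPO₄ is practically insoluble in it. If 40 µL of concentrated phosphate meets the oligomer stock first, it finds itself in about 83% DMF and will very probably precipitate. We would also expose the anhydrides to basic water before any peptide amines were available. Five seconds of vortexing may not redissolve the salt before the network starts forming, and six batches could simply reproduce that defect.

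If we combine peptide and oligomer first, cross-linking can start before the base is distributed, and concentrated phosphate still enters a DMF-rich mixture. If we combine phosphate and peptide first, we dilute the salt to 174 mM in water and set the pH before anything can cross-link. That order is clearly best, although we cannot tell from the recipe alone whether phosphate stays dissolved in the final mixture.

An unspecified order carries a substantial risk of making a precipitation artefact look like an effect of the base. We should write: “Add 40 µL of K₂HPO₄ to 160 µL of peptide/dextran and mix until homogeneous. Add 200 µL of oligomer in DMF last, while vortexing, mix for five seconds and pour immediately.” Before casting, we should run that sequence once at 20°C with plain DMF in place of the oligomer stock. If it shows clouding, crystals or droplets that a phosphate-free blank lacks, we need to lower the phosphate concentration.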